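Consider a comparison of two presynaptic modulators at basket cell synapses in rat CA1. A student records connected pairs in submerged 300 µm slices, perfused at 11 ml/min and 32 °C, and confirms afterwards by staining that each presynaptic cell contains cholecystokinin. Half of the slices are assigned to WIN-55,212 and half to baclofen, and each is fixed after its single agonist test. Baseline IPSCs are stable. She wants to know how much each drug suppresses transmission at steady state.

The standard long application suits this experiment. Record a 5-minute baseline, apply WIN for 10 minutes or more until the IPSC levels off, and divide the plateau mean by the baseline mean, including failures in both. One minus this ratio is the fractional suppression. Analyze the baclofen plateau in the same way, and use time-matched vehicle recordings to assess rundown.

Long exposures cause trouble when WIN is used to classify an input that must then be tested with another drug. WIN is lipophilic and leaves the tissue slowly, while reversal with an antagonist leaves the CB1 receptors occupied. In that design, 1 µM for only 2 minutes, at 10-12 ml/min and about 32 °C, can give a recognizable dip that reverses with roughly 5 minutes of plain washing. Recovery must be checked in each recording.

Here, however, each slice receives one agonist and is then fixed, so no measurement depends on WIN washing out. A short pulse would probably underestimate the very suppression she wants to measure. She should wait for the plateau.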